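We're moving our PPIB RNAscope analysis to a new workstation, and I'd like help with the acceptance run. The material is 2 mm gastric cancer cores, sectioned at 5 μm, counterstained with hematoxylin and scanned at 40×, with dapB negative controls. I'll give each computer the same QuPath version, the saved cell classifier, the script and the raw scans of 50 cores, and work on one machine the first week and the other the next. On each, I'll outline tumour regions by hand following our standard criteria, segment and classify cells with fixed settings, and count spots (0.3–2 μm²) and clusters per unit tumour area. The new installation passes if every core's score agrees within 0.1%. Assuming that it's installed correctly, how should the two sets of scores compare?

The tumour outlines are the one input that you aren't copying between machines. You will draw them twice, a week apart, and they determine both which spots are counted and the area you divide by.

For scale, a circular region 1 mm across changes in area by 0.1% when its boundary moves outward by just 0.25 μm, roughly one pixel at 40×. Hand tracing varies by many pixels, even with consistent criteria. Spot counts will partly track area, which cancels some of the error, but PPIB signal is uneven, and tumour edges adjoin stroma, lumina and lymphocytes with different spot densities. As a rough estimate, I'd expect scores to differ by a percent to several percent, and more in diffuse tumours. That might be acceptable for a biological comparison, but it is far beyond your tolerance.

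The two sets should therefore correlate closely, yet a correct installation will almost certainly fail your test, probably on most cores.

Draw the outlines once, export them as GeoJSON, and import that same file on both machines. Check that the script also fixes the stain vectors and pixel calibration, then rerun segmentation, classification and spot detection from scratch on each. The scores should then be identical or differ only by numerical rounding, and any core outside 0.1% is a good reason to inspect the settings, extensions or image reader.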